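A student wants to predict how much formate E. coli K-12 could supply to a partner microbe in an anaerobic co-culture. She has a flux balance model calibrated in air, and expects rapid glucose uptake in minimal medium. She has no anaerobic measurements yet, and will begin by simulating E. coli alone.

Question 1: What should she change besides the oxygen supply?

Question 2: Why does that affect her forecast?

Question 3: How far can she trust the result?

Answer 1: She should replace both ATP maintenance terms, starting with the growth-associated cost near zero and the non-growth-associated cost near 20 mmol/gDW/h.

Answer 2: Fitted maintenance totals about 70 mmol/gDW/h in fast aerobic growth, but about 20 in fermentation, where growth rate barely matters. Keeping the aerobic terms makes the model ferment extra glucose, overstating products and understating growth.

Answer 3: It is provisional, because laboratories disagree. She should vary both terms, then measure formate, acetate and ethanol in a pure culture as a check. The partner species needs its own fit.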